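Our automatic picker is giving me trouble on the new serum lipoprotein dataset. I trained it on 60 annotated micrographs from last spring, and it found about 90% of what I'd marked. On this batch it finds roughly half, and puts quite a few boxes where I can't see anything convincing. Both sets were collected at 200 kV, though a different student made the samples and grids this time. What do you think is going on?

My best bet is that the new grids have lower contrast, from thicker ice or more residual serum protein, which would explain both the misses and the doubtful boxes. Compare ten old and ten new micrographs at similar defocus, with identical filtering, and look at where the picker fails.

1. If particles look faint, suspect thick ice or leftover sucrose or salt. Check whether picking improves in the thinnest holes. If so, select those, and next time blot longer and exchange the buffer thoroughly.
2. If the background is crowded and grainy, suspect albumin and other proteins. Ask how the student cleaned the serum, since washing on a 100 kDa filter can leave enough protein to hide LDL while VLDL stays visible. An SDS gel of both preparations will show the protein, and size exclusion or flotation will remove most of it. Use Superose 6 if you need LDL and HDL, as 35 nm vesicle columns deplete both.
3. If clear particles of one size are missed, the lipoprotein mixture has probably changed, and your training set needs those sizes.
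4. If the images look alike, check pixel size, binning, dose and normalisation. Rerun a spring micrograph to exclude a software change.

For the data you have, annotate 20 to 30 new micrographs across the range of ice and defocus, retrain on both sets, and test on five more held aside. Lowering the threshold alone will add false picks. Run 2D classification on the doubtful boxes too, as some may be real HDL.

If you can't pick confidently by eye either, remake the grids.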